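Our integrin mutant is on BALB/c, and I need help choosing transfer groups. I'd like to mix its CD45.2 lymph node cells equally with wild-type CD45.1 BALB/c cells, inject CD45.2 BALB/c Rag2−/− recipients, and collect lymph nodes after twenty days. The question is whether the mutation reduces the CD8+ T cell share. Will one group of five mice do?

Add five matched recipients in which wild-type CD45.2 littermate cells replace the mutant cells. When normal C57BL/6J splenocytes compete equally in CD45.2 Rag1−/− mice, CD45.1 wins severalfold among splenic CD8+ cells by day 18, though CD4+ T and B cells tie. That isn't established for BALB/c lymph nodes, but the same tilt would mimic an integrin defect.

Keep competitors, sex, dose and collection day identical. Compute log2[(final CD45.2/CD45.1)/(input CD45.2/CD45.1)] for each mouse's CD8+ cells, and judge the mutant by how far it falls below the littermate group.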